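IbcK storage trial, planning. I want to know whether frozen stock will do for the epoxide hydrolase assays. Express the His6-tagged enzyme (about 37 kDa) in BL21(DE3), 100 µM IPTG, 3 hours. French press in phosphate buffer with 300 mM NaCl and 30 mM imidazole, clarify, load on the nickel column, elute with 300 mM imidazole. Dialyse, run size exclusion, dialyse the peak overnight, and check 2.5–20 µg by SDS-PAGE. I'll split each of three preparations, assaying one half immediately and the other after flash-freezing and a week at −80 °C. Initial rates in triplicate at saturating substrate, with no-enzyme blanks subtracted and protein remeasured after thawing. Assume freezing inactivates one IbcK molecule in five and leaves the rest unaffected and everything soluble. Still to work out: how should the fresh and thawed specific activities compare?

The thawed specific activity should be about 80% of the fresh value, a drop of 20% in each preparation.

At saturating substrate, the initial rate is proportional to the number of active enzyme molecules. Freezing leaves four in five working at their usual turnover rate. The inactive fifth stays soluble and still counts in the protein assay, so activity falls while measured protein stays the same. Remeasuring protein corrects for handling losses but will not restore the specific activity. The gel should look unchanged too.

If the heavier gel loadings show smaller bands, could host proteins distort the comparison? After nickel affinity and size exclusion they should be minor, and both halves come from the same preparation. If IbcK were 90% of the protein, for example, both specific activities would be 10% low and their ratio would still be 0.8. A contaminant would have to supply a substantial share of the epoxide hydrolysis to change that, which is implausible for traces of E. coli protein beside purified, overexpressed IbcK.

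I will calculate thawed/fresh for each preparation and average the three ratios, so that batch differences cancel. With triplicate rates agreeing to within a few percent, the drop should be visible.

Frozen stock will do for routine assays after a week at −80 °C. About 1.25 times as much protein will match the fresh rate, and Km should be unchanged. For reporting maximal specific activity or kcat, I will use fresh enzyme, since the thawed values would be 20% low.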